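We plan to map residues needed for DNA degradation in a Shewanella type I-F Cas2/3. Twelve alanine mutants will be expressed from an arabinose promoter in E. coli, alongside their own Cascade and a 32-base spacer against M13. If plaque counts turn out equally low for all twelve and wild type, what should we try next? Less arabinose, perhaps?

You are impairing one step while watching an outcome that might be reached without it. Whenever a bypass exists, even a complete block looks feeble. Malaria parasites, for example, withstand an inhibitor of lipid synthesis better in plasma because they salvage a replacement from it.

Your bypass could be target binding. Type I-F1 Cascade can suppress M13 without Cas2/3, so uniform protection would not show that your mutants work, and you might wrongly dismiss catalytic residues. I can only suspect this for your system, so plate M13 on a strain with Cascade and crRNA alone. If protection persists undiminished, lowering Cas2/3 expression cannot help.

Then move to transformation with a multicopy plasmid bearing the protospacer and PAM. Plate dilutions with inducer and selection for every plasmid, and divide non-target by target colonies per microgram, on three independent occasions. Include wild type and the Cascade-only strain, because binding can partly interfere here too. If those controls separate well, score each mutant by what it adds to Cascade alone.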